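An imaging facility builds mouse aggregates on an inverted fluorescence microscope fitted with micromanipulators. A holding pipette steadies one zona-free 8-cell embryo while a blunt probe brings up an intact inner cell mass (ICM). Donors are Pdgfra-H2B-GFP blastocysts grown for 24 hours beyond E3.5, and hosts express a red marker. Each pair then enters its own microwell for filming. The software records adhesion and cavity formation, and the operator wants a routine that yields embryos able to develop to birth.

Most operators would first push the ICM on whichever way it arrives, or present its epiblast so that nothing obstructs mixing, and then count cavities. Following the cells shows why this falls short.

By this stage, the donor has sorted into epiblast and a polarised sheet of primitive endoderm (PE). It can no longer make trophectoderm, so the host must supply the whole outer wall.

A single host touches only one face. If it touches epiblast, the PE is left exposed and stays on the surface in place of trophectoderm. If it touches PE, the blastomeres can surround that sheet and go on to enclose the rest. The likely explanation, still unproven, is that early blastomeres can surround PE on direct contact, whereas polarised trophectoderm cannot later spread over another polarised epithelium.

Both arrangements cavitate, so the software will score both as successes. Both can also implant, but those with exposed PE fail to reach term. Micromanipulators change none of this biology. It follows that the PE must face the host, which gives this routine.

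1. After immunosurgery, identify the PE by its green nuclei.
2. Place the ICM and host apart in M2 with 300 µg/ml phytohaemagglutinin.
3. Steady the host and roll the ICM until its green face points at the red blastomeres. Only then press them gently together until they adhere.
4. Rinse in M2 and move the pair into KSOM under oil.
5. Check the first frame from each well, because a loose ICM might roll and reattach.
6. Film a pilot for 48 hours, scoring surface GFP as failure. Stain for CDX2 to confirm that continuous trophectoderm encloses all donor cells on this rig.
7. For births, transfer later batches after about 24 hours to the oviducts of day-one pseudopregnant recipients.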